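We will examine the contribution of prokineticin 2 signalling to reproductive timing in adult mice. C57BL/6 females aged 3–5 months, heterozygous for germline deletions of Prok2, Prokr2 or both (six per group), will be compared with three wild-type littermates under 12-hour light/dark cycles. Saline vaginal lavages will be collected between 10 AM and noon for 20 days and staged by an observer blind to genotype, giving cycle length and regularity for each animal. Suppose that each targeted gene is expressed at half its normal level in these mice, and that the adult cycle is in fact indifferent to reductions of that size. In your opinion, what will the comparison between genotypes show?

The main thing I would weigh is that these deletions are present from conception. Prokineticin 2 signalling is needed for olfactory bulb formation and GnRH neuron migration, and homozygous null mice are hypogonadal. A milder developmental defect in heterozygotes could therefore disturb cycles even if the adult system tolerates half the normal expression.

That defect would have to be severe, however. One intact copy generally supports grossly normal development and fertility in these mice, and the GnRH population has considerable reserve, with a fraction of the usual number able to sustain ovulation. Double heterozygotes are the likeliest to be affected, but even they would probably need to lose well over half of these neurons. Human heterozygous variants can accompany GnRH deficiency, but penetrance is incomplete and other variants often contribute, so they give little reason to expect such a loss here.

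On your assumption, I expect no consistent difference between genotypes. All four groups should mostly cycle every four to five days, giving roughly three or four complete cycles per mouse. Occasional prolonged or irregular cycles are normal in C57BL/6 females and should appear without a trend from wild type through single to double heterozygotes.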